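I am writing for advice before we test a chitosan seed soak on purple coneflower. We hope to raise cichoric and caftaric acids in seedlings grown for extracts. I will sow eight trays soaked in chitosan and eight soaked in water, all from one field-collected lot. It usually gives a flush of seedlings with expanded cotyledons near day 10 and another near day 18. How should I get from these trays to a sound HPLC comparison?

The standard practice is to merge both flushes into one sample per tray, which assumes that equal appearance means equal chemistry. Yet the gap between flushes could exceed the chitosan effect, and each flush could react differently. A soak that merely hastened germination would then seem to alter the acids.

Treat the flush as an experimental factor. Confirm your two dates on some 200 seeds, and sow so that even the smaller flush provides 0.1 g of dry material per tray. On the first date, remove only seedlings with fully expanded cotyledons. Repeat on the second, tallying and discarding any overgrown ones. Count, weigh, freeze-dry and assay the two collections individually, keeping the organs consistent.

For each acid, fit soak, flush and soak × flush, with a random effect for tray. Judge chitosan within each flush, and state how the dry mass was divided between them.

The supporting evidence is slight and concerns melon. Let your first run show whether coneflower flushes differ in content or response before you consider merging them.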